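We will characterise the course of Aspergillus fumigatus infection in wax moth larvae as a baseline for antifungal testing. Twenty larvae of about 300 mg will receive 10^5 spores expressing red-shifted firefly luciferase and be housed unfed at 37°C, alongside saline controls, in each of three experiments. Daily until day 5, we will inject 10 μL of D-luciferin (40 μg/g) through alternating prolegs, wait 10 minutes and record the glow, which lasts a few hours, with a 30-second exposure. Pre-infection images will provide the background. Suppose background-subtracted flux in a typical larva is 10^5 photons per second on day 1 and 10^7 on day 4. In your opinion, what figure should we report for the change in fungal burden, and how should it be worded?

The flux rises 100-fold, so the question is whether anything besides fungal growth could supply much of that increase.

Luciferin carry-over is one candidate. Each larva receives 12 μg, or roughly 40 nmol, giving a few hundred micromolar in its body fluid. Even with no clearance, four doses would raise the concentration only fourfold, and light output would rise at most proportionally. A glow that fades within hours suggests that little usable substrate survives the 24-hour interval, so the real effect should be much smaller.

Substrate exhaustion is the opposite concern. A dose contains over 10^16 molecules, whereas 10^7 photons per second for ten minutes amounts to 6 × 10^9 photons. Even allowing a thousandfold for inefficient emission and tissue losses, consumption before imaging is negligible.

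Light per unit of fungus may also drift, because melanisation absorbs photons and dense lesions can restrict oxygen and substrate. Red-shifted emission reduces the absorption, and both effects would tend to understate late growth. Meanwhile, 100-fold in three days requires about 6.6 doublings, or one every 11 hours, which is entirely plausible for this fungus at 37°C.

The figure to report is therefore about 100-fold, or 2 log10. Suitable wording is: “Fungal burden, measured as background-subtracted bioluminescence, increased approximately 100-fold (2 log10) between days 1 and 4 after infection.” The final value should be the geometric mean of within-larva ratios, with the number still alive on day 4 stated. It is an index of metabolically active fungus and should not be presented as a cell count.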